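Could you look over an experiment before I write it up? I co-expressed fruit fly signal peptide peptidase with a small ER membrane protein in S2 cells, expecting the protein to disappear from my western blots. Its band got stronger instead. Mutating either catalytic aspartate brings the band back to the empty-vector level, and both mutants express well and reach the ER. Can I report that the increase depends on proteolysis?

Blots like yours arise either because cleavage drives the increase or because the aspartates help hold and shelter an uncut partner. Both mutants would fail in either case.

Repeat the transfection with a PAL-motif mutant, which keeps both aspartates. Confirm normal expression, ER localization and no cleavage of a known substrate. Then co-immunoprecipitate every construct with your protein, correcting for target recovered.

If the PAL mutant still strengthens the band, proteolysis is unnecessary. If all inactive mutants bind without strengthening it, favor proteolysis. If all lose both effect and binding, you cannot yet decide.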